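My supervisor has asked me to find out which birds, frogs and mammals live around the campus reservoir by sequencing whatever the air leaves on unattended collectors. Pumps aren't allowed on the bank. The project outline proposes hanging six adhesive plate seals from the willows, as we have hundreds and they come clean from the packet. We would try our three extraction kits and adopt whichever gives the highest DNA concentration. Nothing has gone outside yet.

Putting out something sticky and optimising the extraction afterwards sounds sensible, but it could leave me with nothing worth sequencing. Seals are prone to yielding PCR products of many wrong lengths across kits and primers. I shouldn't count on inhibitor cleanup, a different lysis time or skipping swabbing to cure that.

So I'll pick surface and kit as a pair: sterile, uncoated cotton gauze and DNeasy Blood & Tissue. Substituting another kit could halve my list. Choosing by concentration won't protect me, because more total DNA needn't mean more species.

Six collectors is also too few. Eighteen pieces, each 7.5 cm square, will spend two days on clean steel rings before freezing at −20°C. I'll digest them uncut for an hour, omit bead beating, and collect two 50 µL eluates. Both the vertebrate assay and the human-blocked mammal assay must show clean bands before I order libraries.

These recommendations have a small evidence base, so I'll verify them here by tracking how wild species accumulate, with pets and livestock tallied apart.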